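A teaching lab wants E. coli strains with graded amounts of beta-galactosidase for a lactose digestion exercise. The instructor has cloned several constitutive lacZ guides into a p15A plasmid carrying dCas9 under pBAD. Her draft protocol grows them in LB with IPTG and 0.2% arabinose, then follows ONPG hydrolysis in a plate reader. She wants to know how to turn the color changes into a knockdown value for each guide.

The usual approach is to induce dCas9 fully and compare rates, but arabinose can itself suppress a catabolite-sensitive gene. To see the consequence, write the measured rate as

R = B + E × s × f,

where B is background, E is fully induced activity, s is the fraction that arabinose leaves, and f is the fraction that the guide leaves.

Against a sugar-free control, ignoring background, apparent knockdown is 1/(s × f), so the guide gets credit for the sugar's effect. Against an arabinose-matched control, it is (B + E × s)/(B + E × s × f), which approaches one as s shrinks. Subtracting background leaves its noise behind, so strong and middling guides still blur together.

Omitting arabinose sets s to one. Meanwhile, f can stay small because pBAD leaks enough dCas9, in some constructs, for roughly 100-fold repression. The default should therefore be no arabinose.

1. Pilot a few guides targeting the non-template strand within about 500 bases of the start codon. Include a no-guide strain with and without IPTG, and a lacZ deletion if available.
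2. Dilute overnight cultures 1:50 into selective LB without added sugar, supplying 1 mM IPTG except in the uninduced control. Grow for three hours at 37°C.
3. Wash, record OD600, and permeabilize with SDS and chloroform.
4. Add ONPG in Z buffer and read absorbance at 420 nm every minute.
5. Calculate units as 1000 × linear slope per minute / (mL of cells × OD600). Divide induced control units by guide units.

If good guides bring activity toward the uninduced level, test the rest this way. If all are weak, raise arabinose from very low doses, keeping only those that preserve control activity.

The evidence comes from gusA, so check lacZ by growing the no-guide strain with and without arabinose. If its activity is unaffected, normal induction is fine.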